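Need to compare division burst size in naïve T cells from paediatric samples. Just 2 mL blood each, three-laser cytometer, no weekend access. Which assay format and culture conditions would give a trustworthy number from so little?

Use a miniaturised CellTrace Violet time course with counting beads, stimulating briefly and then reculturing with IL-2 blockers plus IL-2. Start on Friday so that days three to seven fall on weekdays. You need several harvests because a single one confuses burst size with division speed.

1. Freeze PBMCs as samples arrive, then thaw batches on Thursday and rest overnight. Include the same adult reference donor each time.

2. Isolate naïve T cells by negative selection, budgeting for a few hundred thousand per child. Label with 2 to 5 µM dye in PBS with 0.1% BSA to protect such small numbers.

3. Plate 10,000 cells per round-bottom well in 200 µL RPMI with 10% serum, CD3/CD28 beads at 1:1 and 100 U/mL IL-2. Five duplicate harvests plus two unstimulated wells in IL-7 need 120,000 cells.

4. On Monday, remove the beads, wash twice and replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab (anti-CD25) and 31.6 U/mL IL-2. Blockade stops IL-2 extending division, while the added dose keeps enough cells alive to measure the plateau. Harvest daily, adding counting beads, viability dye, CD4 and CD8 without washing.

5. Divide each generation's count by 2 raised to its generation number, and calculate mean division number from these corrected counts. The plateau is your burst size under those conditions.

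Pilot this on adult blood first, since these doses are for 42 hours of stimulation and yours is longer. Compared with blockers alone, added IL-2 should improve survival without increasing division. Lower it if division rises. If cells outrun the dye or never plateau, reduce the beads and initial IL-2. For very poor yields, drop to 5,000 cells per well before sacrificing time points.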